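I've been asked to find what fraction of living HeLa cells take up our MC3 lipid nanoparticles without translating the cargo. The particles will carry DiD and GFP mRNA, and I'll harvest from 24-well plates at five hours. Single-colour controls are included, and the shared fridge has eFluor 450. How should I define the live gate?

Spillover is the obvious concern, but the single-colour controls let me compensate for it. What bothers me is that I'm counting an absence of function in treated cells. Anything injured by the treatment and overlooked by the viability test will show that same absence. My fraction would come out too large, and I'd blame endosomal escape.

These particles can leave damaged cells with reduced forward scatter, almost full particle signal and hardly any reporter. At 1:2,500, eFluor 450 misses about half of them, perhaps through differences in probe entry. Propidium iodide (PI) with Annexin V reveals essentially all.

So I'll compare treated and untreated scatter, gating any low-forward-scatter group separately. I'll stain unfixed cells with 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for 20 minutes in the dark, then dilute and run them unwashed. Live will mean main population and stain-negative. After back-gating the DiD-positive, GFP-negative cells, I'll report the shifted, stained ones separately as damaged.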